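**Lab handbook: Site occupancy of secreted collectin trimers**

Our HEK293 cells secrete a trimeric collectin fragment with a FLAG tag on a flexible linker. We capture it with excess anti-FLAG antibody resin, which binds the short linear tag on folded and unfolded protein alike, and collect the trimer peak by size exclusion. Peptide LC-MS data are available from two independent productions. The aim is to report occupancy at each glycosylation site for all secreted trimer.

These data arise from digesting whatever the resin retains, so they represent secreted trimer when capture is indifferent to folding and glycans. Antibodies that depend on either can select a subset and inflate occupancy even far from their epitopes. Here the antibody binds a linear tag regardless of folding. This is already tag capture, so analyze the existing material as usual.

1. Check the pooled peak on a native gel, because the resin also collects monomers and dimers. The band establishes size but does not establish native folding.
2. Integrate each site's glycosylated and unglycosylated peptides with the same settings for both productions, so that processing adds no differences.
3. Divide the glycosylated signal by the sum of both signals to obtain occupancy.
4. List sites individually with the values from both productions, because an average can conceal a poorly occupied site.
5. Report the results as estimates for secreted trimer, labeled "FLAG capture and size exclusion" so readers know what was sampled. Protein degraded before secretion is outside this measurement.

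No second purification route is needed.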